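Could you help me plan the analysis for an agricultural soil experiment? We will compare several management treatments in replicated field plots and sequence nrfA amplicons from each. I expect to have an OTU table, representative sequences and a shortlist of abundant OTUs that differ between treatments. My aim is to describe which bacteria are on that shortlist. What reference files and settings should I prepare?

Many abundant nrfA OTUs that respond to treatment in agricultural soil get no further than Bacteria against FunGene's ordinary lineages. Far fewer go unclassified against a database labeled by gene clade, so prepare that kind from the outset.

Your sequence file should hold nrfA references whose clades are established, together with environmental clones belonging to those clades. Give soil clones priority. In the taxonomy file, fill empty ranks with placeholders, then attach the clade to every rank, from `CladeX_Bacteria` down to `CladeX_Genus`. Let the gene's assignment decide the clade, never the species name. Keep both clones and prefixes, because it remains open which of them produces the improvement.

Submit your representatives to mothur's classify.seqs using the Wang method. Requiring 50% bootstrap support is a serviceable choice, although another cutoff could be better.

You should gain names, with no guarantee of greater accuracy, and a few shortlist entries may stay blank. List each OTU by clade and lowest supported taxon, and where it matches only clones, state the clade without claiming an organism.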